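In mice with allergic lung inflammation from house dust mite, the apparent loss of compliance, the volume gained per unit of pressure, depends on how you measure it. One to three days after the last exposure, without a bronchoconstrictor challenge, compliance is nearly normal by oscillometry, which applies small oscillations after the customary deep inflations. It is only slightly reduced in partial pressure–volume loops, which start from air-filled lungs. Yet it is about a third lower in full-range loops, which start from degassed lungs. A study using only the smaller maneuvers can therefore find nothing in animals with a large full-range deficit.

Reaching a high pressure is not enough, since partial and full-range loops both reach 40 cmH₂O. Compliance depends on lung volume and inflation history, so the three maneuvers measure different quantities.

One possible reason for the gap is that degassing gives every lung the same starting air volume, exposing a difference that a fixed starting pressure hides. Alternatively, inflamed lungs may reopen poorly after complete collapse, so that the procedure creates or amplifies the deficit. Either way, name the maneuver and limit your conclusion to it. Lower full-range compliance does not prove stiffer tissue or impaired ordinary breathing.

Degassing by oxygen absorption is terminal, so do it under deep anesthesia after your other mechanics measurements. A workable maneuver is to ramp the degassed lungs to 40 cmH₂O and then deflate to −10 cmH₂O.

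The smaller maneuvers still have uses. Oscillometry suits questions about mechanics at ordinary breathing volumes, though whether the preceding deep inflations hide changes isn't established. Partial loops detect modest changes, particularly in curve shape, after five weeks of exposure, but can miss them after a ten-day course.

The full-range advantage holds in female BALB/c mice one day after ten daily intranasal exposures, and three days after five weeks of thrice-weekly exposure. It isn't established for males, other strains, other allergens or drug effects. In a different model, run your usual maneuver and then the full-range loop in a few control and exposed animals, and compare the percentage deficits.

To detect the house dust mite deficit, make full-range compliance your primary outcome. Measure soon after the last exposure, because only about half the deficit remains ten days after the five-week course ends.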